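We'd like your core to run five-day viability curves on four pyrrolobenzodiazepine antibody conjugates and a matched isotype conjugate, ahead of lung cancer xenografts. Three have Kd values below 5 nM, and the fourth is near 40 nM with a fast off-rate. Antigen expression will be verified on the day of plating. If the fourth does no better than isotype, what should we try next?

Most people would suspect antigen loss, but your check at plating covers that. My concern is that the yardstick is itself a treatment. Anything it does gets subtracted from the candidate's score, so a working candidate can come out at zero. Worm researchers run into this with L-glucose, the unmetabolised mirror image of glucose. Used as an osmotic control, it can trigger the same response and make a real sugar effect disappear.

Your isotype conjugate kills too, probably through fluid uptake or free payload, and may do so before a 40 nM antibody occupies much antigen. Overlapping curves would then tempt you to drop a molecule whose targeting had scarcely been tested.

I would try mice next, because a moderate binder with no advantage in culture can outperform tighter ones in tumours, though it isn't guaranteed to. First confirm that it internalizes and that the conjugate binds specifically, titrating well above 40 nM. If so, enter it with the others and the isotype at equal molar doses and drug loading. You might start at 5 mg/kg, then use 1.5 and 0.5, since the top dose may make all four look excellent. Book seven weeks to see regrowth, and collect plasma for at least three, as exposure can look identical during the first.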